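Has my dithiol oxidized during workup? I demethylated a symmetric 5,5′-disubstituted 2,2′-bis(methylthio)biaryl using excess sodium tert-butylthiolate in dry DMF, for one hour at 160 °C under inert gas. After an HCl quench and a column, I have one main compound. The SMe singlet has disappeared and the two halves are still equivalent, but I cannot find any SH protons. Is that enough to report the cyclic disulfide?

No, because you have not yet shown that the compound contains two sulfurs. Under those conditions, a 2,2′-bis(methylthio)biaryl can lose one and close to a dibenzothiophene, which would be my leading candidate. It has equivalent halves, no SMe, no SH and the same coupling pattern as the disulfide, so everything you describe fits both.

Start with the sulfur count, which matters more than anything else. Obtain a high-resolution mass spectrum with soft ionization. If your starting material has mass M, the dithiol is M − 28.031, the disulfide is M − 30.047, and the dibenzothiophene is M − 62.019. If the light ion might be a fragment formed in the instrument, send a sample for sulfur analysis too.

While you wait, find the protons ortho to the biaryl bond. With your substitution, they show only small couplings, up to about 2 Hz. In a flat dibenzothiophene they are deshielded bay protons, often in the region of δ 8 to 9 in CDCl₃, depending on the substituents. A twisted dithiol or disulfide should put them further upfield. Use similarly substituted compounds for comparison.

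You can also treat a little material with borohydride. A disulfide should give a thiol that can be oxidized back, whereas a dibenzothiophene should come through unchanged.

For firm proof, make the suspected compound from a ring that already exists and compare the spectra. If your substituents are aryl groups, brominate dibenzothiophene at positions 2 and 8, carry out a Miyaura borylation, and install them by Suzuki coupling. Those positions correspond to your 5 and 5′.

Be aware that precedent for this closure is very limited. Its mechanism, scope and temperature threshold are unsettled, so your compound could have kept both sulfurs. If it has not, and you need them, try less heat or less time and follow the sulfur count as you go.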